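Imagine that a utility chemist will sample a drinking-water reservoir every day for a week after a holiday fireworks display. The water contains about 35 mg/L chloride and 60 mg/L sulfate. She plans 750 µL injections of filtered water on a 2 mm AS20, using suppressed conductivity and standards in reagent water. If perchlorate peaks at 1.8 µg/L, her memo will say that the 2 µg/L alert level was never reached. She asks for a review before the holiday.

Most people would confirm a close result by reinjecting it and running a fresh standard. Both can look perfect while the reservoir reads low. With this column and volume, the matrix can remove 30–45% of the peak area around 1 µg/L, and less as concentration rises. Her 1.8 µg/L could be an exceedance.

Because the shortfall is not the same in every laboratory, she should measure it before the holiday. She needs triplicate 750 µL injections of reservoir water, reservoir water fortified with 2 µg/L, and a matching standard. The fortified response minus the unfortified response should be 85–115% of the standard's. If so, her plan stands.

Otherwise she should drop to 500 µL, where she can quantify down to roughly 1.5 µg/L, and repeat the test. Continued poor recovery calls for barium/silver/hydrogen cleanup, applied equally to a blank, a standard and fortified water.

She should base the memo on samples analyzed under conditions that pass, without scaling earlier readings by recovery.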